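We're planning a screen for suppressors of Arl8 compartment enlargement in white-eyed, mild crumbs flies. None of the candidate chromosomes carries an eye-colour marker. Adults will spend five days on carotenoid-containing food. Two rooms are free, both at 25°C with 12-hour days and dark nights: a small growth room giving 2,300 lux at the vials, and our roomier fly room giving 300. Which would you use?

Markers that restore pigment are a familiar source of false suppressors, but your chromosomes have none. The choice turns instead on the fact that a hit is the disappearance of something the environment must first bring out. With too slight a challenge, susceptible and protected animals look equally well.

Light brings out this enlargement, probably by giving lysosomes more rhodopsin to digest. Its lower limit hasn't been mapped, but at 300 lux every line might look suppressed, leaving you unable to pick out the real ones.

Take the growth room, even if that means smaller batches. Twelve-hour days at 2,100–2,500 lux reveal the phenotype, and with dark nights this allele's retina remains intact for ten days. In every batch, include normal controls, which should show Arl8 rows, and unmodified mutants, which should show larger, brighter compartments. Since an added mutation may lower light tolerance, check candidates with phalloidin, and pilot a shorter or dimmer exposure for any whose rhabdomeres suffer.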